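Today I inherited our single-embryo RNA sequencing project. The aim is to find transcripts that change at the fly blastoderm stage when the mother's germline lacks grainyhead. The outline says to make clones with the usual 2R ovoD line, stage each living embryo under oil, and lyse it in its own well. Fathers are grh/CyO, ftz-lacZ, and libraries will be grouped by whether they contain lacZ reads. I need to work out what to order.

Sequencing changes the readout, but I still need living mothers. That ovoD chromosome is lethal in combination with grh alleles. An insertion in grh is the likely, unmapped explanation. An unshocked cross will let me check, as the expected third of non-balancer adults should be missing.

I'll order ubi-GFP on the same arm and FRT as our allele. After crossing it to the hsFLP mutant stock, I'll heat-shock larvae for an hour at 37°C two days running, then mate non-balancer virgins to nonfluorescent males. Nonrecombinant germlines will still lay, so I must inspect every embryo for fluorescence before lysis and plate only the negatives. I'll set my cutoff using GFP and non-GFP stocks, and measure the yield before buying library kits.

Grouping by lacZ reads also worries me. The ftz reporter can be undetectable without maternal Grh, so zero reads would be no better evidence than missing stripes. If clearly fewer than half the libraries contain lacZ, I'll need another validated marker. Failing that, I'll leave zygotic genotype unassigned. Wild-type fathers would answer the maternal question more simply.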